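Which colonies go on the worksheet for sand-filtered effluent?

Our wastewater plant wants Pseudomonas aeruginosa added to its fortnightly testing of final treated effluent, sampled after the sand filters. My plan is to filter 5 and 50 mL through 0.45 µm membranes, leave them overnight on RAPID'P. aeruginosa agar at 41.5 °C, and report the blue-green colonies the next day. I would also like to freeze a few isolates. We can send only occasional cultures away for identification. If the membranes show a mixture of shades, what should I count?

Best answer: Include the brown colonies, and make every candidate grow a second time before you count it.

Colour makes the biggest difference. In treated effluent on this agar, most real P. aeruginosa colonies have a brown tinge, and most purely blue or green ones are something else. The blue or green rule finds under a tenth of the true colonies, whereas including brown shades finds about 85%.

Even then, you cannot take the membrane at face value, because about a third of those candidates are false positives. Fortunately, most of the unwanted organisms fail when transferred directly to the same agar. Here is the procedure.

1. Incubate your 0.45 µm membranes on RAPID'P. aeruginosa agar at 41.5 ± 1 °C for 21 ± 3 hours.
2. Choose the volume that gives well-separated colonies, and pick all the blue, green, brown and brown-tinged ones.
3. Streak each directly on a fresh plate of RAPID'P. aeruginosa agar, with no membrane. Use labelled sectors, with no more than eight on a plate.
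4. Incubate these plates at 41.5 ± 1 °C for another 21 ± 3 hours.
5. Keep the ones that regrow. With effluent, expect to drop roughly a quarter. Almost all of those are other organisms, so an empty sector is no reason to go back and rescue a colony.
6. Calculate the count per 100 mL as the number that regrew × 100 ÷ millilitres filtered. That means multiplying by 20 for your 5 mL membrane or by 2 for your 50 mL membrane.

The second plate costs a day and very few true colonies, and it brings false positives down to roughly a tenth. That remainder matters for a freezer collection, where each tube needs the right name. Schedule your report for the second day, base it on regrowth, and spend your identification budget on the isolates you freeze.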